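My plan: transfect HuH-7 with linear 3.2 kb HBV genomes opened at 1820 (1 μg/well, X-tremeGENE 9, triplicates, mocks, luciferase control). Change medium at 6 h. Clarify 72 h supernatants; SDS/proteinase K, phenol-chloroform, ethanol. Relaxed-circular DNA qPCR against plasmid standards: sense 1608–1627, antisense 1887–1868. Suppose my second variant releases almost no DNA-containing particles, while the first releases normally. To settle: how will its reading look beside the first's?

Let's start with what else is in that medium. A microgram of 3.2 kb DNA is roughly 3 × 10^11 copies, and one medium change could leave enough to outnumber released genomes. We extract it all, so can it amplify?

We draw the genome and cut it at 1820. The sense primer now sits near one end and the antisense near the other, and both extensions run off the molecule. Linear input therefore gives no exponential product. In relaxed-circular DNA, the plus strand starts near 1600 and continues across that break, giving us a continuous 280-base template.

Could input acquire the junction? Cells do join some ends into circles or concatemers, which could amplify. But that DNA must enter a cell, be joined and escape into the clarified medium. To hide the defect, this fraction of a fraction would have to rival three days of normal particle release. With a healthy monolayer, we expect only a low background, although mocks won't measure it.

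So, with comparable luciferase, the second variant should read far below the first, with a much later Ct, at or somewhat above the assay's floor. A hundredfold difference would be about 6.6 cycles. We shouldn't take a small residual signal as proof of release.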